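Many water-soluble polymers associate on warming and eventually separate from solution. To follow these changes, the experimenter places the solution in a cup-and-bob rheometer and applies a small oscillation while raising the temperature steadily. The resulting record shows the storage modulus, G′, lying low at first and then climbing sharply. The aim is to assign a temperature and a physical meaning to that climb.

Measure fresh samples at several rates spanning 0.2–2 °C/min, and adopt the onset from the slow range where it no longer changes. Simply allowing for a lagging sample is unsafe, because rapid heating can also depress the apparent onset, perhaps through the sensor responding later than the solution. Findings differ between laboratories, so establish the direction locally from the series and an immersed thermocouple. Interpret the climb cautiously as well: it can represent pre-gel association, with gelation and clouding both occurring at higher temperatures.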